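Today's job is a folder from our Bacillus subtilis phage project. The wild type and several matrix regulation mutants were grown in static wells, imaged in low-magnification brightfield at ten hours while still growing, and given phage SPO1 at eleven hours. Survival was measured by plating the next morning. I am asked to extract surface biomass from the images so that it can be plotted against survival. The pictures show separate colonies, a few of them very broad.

A hasty result that dropped the broad objects as phage artifacts would understate biomass in the wells with the biggest colonies. I can see the temptation. After substantial lysis, matrix-poor strains can collect into large aggregates, and I would then use an infected matrix-null strain to work out what to exclude. But these pictures were taken an hour before the phage went in. Nothing in them can be a product of that infection, so I will measure them in the normal way.

I will flatten the illumination, invert each frame, remove the background, and blur slightly. One threshold, chosen from blanks and the faintest visible colonies, will apply to the entire folder. After cleaning isolated pixels from the mask, I will add up the inverted intensity within it, with no ceiling on object area.

I still want to view a few overlays, particularly to make sure that background correction has not hollowed out the broad colonies. Then I can pair each well's biomass with its survival count.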